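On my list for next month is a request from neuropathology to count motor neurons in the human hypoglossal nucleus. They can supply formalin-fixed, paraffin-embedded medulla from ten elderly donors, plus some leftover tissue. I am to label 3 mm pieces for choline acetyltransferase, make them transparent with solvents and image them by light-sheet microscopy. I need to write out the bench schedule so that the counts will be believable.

Each bright spot in these images will be light from my antibody, from the tissue itself, or from both. Old motor neurons accumulate lipofuscin, which fluoresces broadly in the very cell bodies I want to count. Copper sulfate reduces that glow, and section protocols commonly apply it after staining. In thick archival human blocks prepared for solvent clearing, though, that order suppresses the specific signal. Copper may be quenching the fluorophore, or its acidic buffer may be stripping antibodies. If I treat before any antibody is present, I avoid either. That order largely removes the background, keeps the signal and holds up through clearing.

I'll begin by removing the paraffin, preclearing overnight in 2:1 dichloromethane:tetrahydrofuran (THF) and rehydrating. Next comes a 20-hour bleach in 28% hydrogen peroxide with 4% THF, in the dark at 4°C, followed by two PBS washes of an hour each.

Then comes the step whose position matters most. The still unlabeled pieces go into 10 mM copper sulfate in 50 mM ammonium acetate at pH 5. They stay there for three hours at room temperature, protected from light and shaking at 50 rpm. To get the copper out, I'll do two more one-hour PBS washes and leave a third overnight.

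After that I can retrieve the antigen if necessary, permeabilize, block and immunolabel. I'll finish with washing, THF dehydration, dichloromethane delipidation and dibenzyl ether.

Laboratories don't all agree on the outcome, so the leftovers go through first. I'll cut three comparable pieces for copper before staining, copper after staining and no copper. With laser power and exposure fixed, I'll measure neuron signal and pigment background near the outside and in the middle. Pretreatment should give the cleanest contrast, and once it does, all ten donors go on the schedule above.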